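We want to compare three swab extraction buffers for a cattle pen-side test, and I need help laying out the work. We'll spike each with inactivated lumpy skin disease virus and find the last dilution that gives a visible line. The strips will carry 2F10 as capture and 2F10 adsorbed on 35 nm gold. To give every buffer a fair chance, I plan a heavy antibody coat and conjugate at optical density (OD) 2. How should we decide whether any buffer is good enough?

Settle the conjugate first, or you could blame all three buffers for a weak strip. With 2F10 on both sides, lines get fainter as OD climbs from 0.5 to 2 and as coating increases. Within that span, expect the best signal at OD 0.5 and 0.5–1 times the least antibody that protects the gold from salt.

The biggest improvement is to capture with 2C6, which recognizes another epitope. Keep 2F10 as detector, on 32 nm gold at 20 µg per mL of OD 1 gold, applied at OD 3. That gives roughly triple the best 2F10-only signal. Adopt it if unspiked swab extracts stay blank.

Dose responses vary among laboratories, so verify whichever format you use. Combine 0.5, 1, 1.5 and 2 times the minimum protective loading with ODs from 0.5 to 8, at one volume, on blank and weakly spiked extracts.

A darker line doesn't guarantee a lower detection limit, so you still need your dilution series. Freeze the strip recipe, run all three buffers, and choose the one that reliably detects your required level with clean negatives.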